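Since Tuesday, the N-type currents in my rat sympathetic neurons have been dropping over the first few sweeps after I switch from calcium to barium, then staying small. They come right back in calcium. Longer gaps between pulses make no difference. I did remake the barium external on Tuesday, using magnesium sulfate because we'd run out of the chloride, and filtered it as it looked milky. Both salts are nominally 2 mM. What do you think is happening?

You almost certainly precipitated your barium as barium sulfate, then filtered it out. It is so insoluble that mixing 2 mM of each salt leaves only tens of micromolar barium in solution. The current falls over the first few sweeps as the calcium washes away, stays small because there is almost no charge carrier, and returns as soon as calcium does.

- Discard Tuesday's batch and remake it with barium chloride and magnesium chloride. Topping up the old bottle would leave the concentration uncertain.
- If you can't borrow magnesium chloride, omit the magnesium for now and add 3 mM of your main monovalent salt. Do the same in the calcium external so they remain comparable.
- Use a HEPES buffer and check for other sources of sulfate, phosphate or carbonate, which can also precipitate barium.
- Flush the reservoir and line thoroughly, and replace any inline filter or tubing with white deposits, since water won't dissolve them.

For a quick confirmation, add a drop of barium chloride stock to a milliliter of Tuesday's solution and a drop of magnesium sulfate stock to another. Neither should cloud much, because both ions are largely gone, whereas properly made barium external will turn milky with sulfate.

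Exclude the barium recordings made with that batch. Your neurons are probably fine, and the currents should be back with the new solution.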